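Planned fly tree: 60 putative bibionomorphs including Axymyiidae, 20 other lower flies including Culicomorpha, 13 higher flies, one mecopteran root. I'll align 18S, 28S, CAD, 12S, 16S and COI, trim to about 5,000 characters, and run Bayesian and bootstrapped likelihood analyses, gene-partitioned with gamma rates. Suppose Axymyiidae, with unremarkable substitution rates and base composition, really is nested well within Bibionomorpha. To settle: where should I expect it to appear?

If your runs converged and the bootstraps looked respectable, yet Axymyiidae landed outside Bibionomorpha, the natural suspect would be a bias shared by both methods, such as attraction to the fast-evolving Culicomorpha. Convergence and resampling cannot expose that. But the attraction needs two long or compositionally similar branches, with enough chance matches to outweigh the true signal. You have stipulated ordinary rates and composition for Axymyiidae, and being well nested means that it would have to be pulled across several internal branches. Its stem may be old, but 60 putative bibionomorphs and 33 other flies break up the surrounding branches, while gamma rates discount the sites most prone to chance matches. Culicomorpha are more likely to be drawn towards your lone mecopteran, which could disturb the base of the tree without extracting a nested family.

The other route is too little signal. About 5,000 characters may not resolve short Mesozoic internodes, particularly if CAD or much of the ribosomal sequence is missing for your axymyiids. With reasonable gene coverage, though, that would usually shuffle the family among its near neighbours or lower support. Ejecting it altogether would require all the enclosing branches to be poorly recorded, which is unlikely for a deeply nested position.

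You should expect Axymyiidae to appear within Bibionomorpha in both the Bayesian and likelihood trees, at or near its true position. Its exact sister group may be uncertain, with bootstraps lower than posteriors. A well-supported placement among the other lower flies would be surprising under your supposition, and would count against it.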